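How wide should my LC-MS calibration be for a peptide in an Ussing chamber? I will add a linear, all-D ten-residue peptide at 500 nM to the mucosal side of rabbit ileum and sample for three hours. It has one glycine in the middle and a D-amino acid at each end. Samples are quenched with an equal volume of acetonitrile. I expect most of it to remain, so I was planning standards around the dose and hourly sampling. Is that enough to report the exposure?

Yes, that is a sensible plan for this molecule.

The all-D peptides to worry about are those ending in an unblocked glycine. Glycine has no D form, so brush-border peptidases can still remove it, even with D-residues nearby. Such a peptide may have only about twice the half-life of its L version, and a different main fragment. Your only glycine is internal and both ends are D-residues, so that route is absent and the twofold estimate does not apply. Go ahead as usual.

1. Work out the concentration in the vial. Your quench turns 500 nM into 250 nM.

2. Prepare at least six standards from about 25 to 300 nM in quenched, tissue-exposed blank buffer. These cover 10% to 120% of the dose. Include low, middle and high quality controls.

3. Sample just after mixing and at one, two and three hours. Quench promptly, using the same amount of internal standard each time.

4. Run a chamber without tissue alongside, to reveal adsorption or evaporation.

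5. Correct for the quench and for any buffer replaced after sampling. Calculate the percentage remaining as 100 × C(t)/C(0), where C is the bath concentration.

6. Report the measured concentrations as your exposure. If the decline is within assay scatter, say that no loss was detected over three hours, and do not force a half-life out of a flat line.

Reports on D-peptide stability vary between labs, so look at the first chamber's final sample before running the rest. If it lies near the starting value, carry on. If it is much lower, compare it with the tissue-free chamber, and remember that uptake can also remove peptide. Add lower standards only if your samples approach the bottom of the curve.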